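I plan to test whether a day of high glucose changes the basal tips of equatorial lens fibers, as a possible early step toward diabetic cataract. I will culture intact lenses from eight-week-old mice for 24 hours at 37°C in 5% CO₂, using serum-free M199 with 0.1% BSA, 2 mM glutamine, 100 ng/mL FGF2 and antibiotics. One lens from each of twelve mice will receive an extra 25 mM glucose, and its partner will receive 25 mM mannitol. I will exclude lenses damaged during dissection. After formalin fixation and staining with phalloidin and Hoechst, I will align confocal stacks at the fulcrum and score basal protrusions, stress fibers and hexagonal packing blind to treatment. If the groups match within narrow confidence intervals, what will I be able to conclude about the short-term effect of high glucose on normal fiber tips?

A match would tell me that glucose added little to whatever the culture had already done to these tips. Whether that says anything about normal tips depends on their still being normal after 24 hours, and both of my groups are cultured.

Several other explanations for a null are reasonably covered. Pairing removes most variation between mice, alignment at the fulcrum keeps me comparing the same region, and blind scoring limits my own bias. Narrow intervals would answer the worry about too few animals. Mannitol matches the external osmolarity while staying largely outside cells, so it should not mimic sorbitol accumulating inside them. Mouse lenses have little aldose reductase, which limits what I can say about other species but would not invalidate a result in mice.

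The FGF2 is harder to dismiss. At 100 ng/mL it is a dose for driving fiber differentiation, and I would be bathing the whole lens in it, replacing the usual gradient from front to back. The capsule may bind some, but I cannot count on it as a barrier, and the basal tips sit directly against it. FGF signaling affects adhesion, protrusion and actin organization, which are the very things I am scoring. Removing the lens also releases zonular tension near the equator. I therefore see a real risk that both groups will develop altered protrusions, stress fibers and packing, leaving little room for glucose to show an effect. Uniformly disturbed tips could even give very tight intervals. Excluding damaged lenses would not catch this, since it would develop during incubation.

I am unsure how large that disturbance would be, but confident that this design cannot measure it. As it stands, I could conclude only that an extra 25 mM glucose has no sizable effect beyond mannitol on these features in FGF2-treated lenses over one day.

What I need to find is how much FGF2 keeps these tips as they were in the eye. They normally live with some FGF, so removing it could disturb their actin just as an excess could. Both extremes might fail, and I have no reason to think that maintaining fibers for a day takes anything like the dose used to make new ones.

I will titrate downward in the mannitol medium, giving a few lenses each 10, 3, 1, 0.3 or 0 ng/mL. Freshly fixed lenses will be my reference, and any disturbance from losing zonular tension will show against them too. Because fibers get older with distance from the fulcrum, I will compare protrusions, stress fibers and packing zone by zone. The twelve pairs will then be cultured at whichever reduced dose reproduces the fresh appearance. Only with controls like that would a tight match suggest that glucose has little short-term effect on normal mouse tips. At 100 ng/mL, I would report the same result as inconclusive, because FGF2 could have hidden the effect.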